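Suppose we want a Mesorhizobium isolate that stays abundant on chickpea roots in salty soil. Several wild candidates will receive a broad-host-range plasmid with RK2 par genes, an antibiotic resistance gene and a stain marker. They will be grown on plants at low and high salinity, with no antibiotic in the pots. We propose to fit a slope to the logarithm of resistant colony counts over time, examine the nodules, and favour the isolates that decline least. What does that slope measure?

Let N be the number of culturable cells of an isolate and f the fraction that carry the plasmid. The antibiotic plate gives C = N × f. Between two sampling times,

change in log C = change in log N + change in log f.

The slope thus combines population change with marker loss. A steady population in which f halves gives the same result as a fully marked population that halves, and replication cannot separate them.

Having par genes does not guarantee that f stays at one. In some wild bean Rhizobium isolates, pGM01 disappears from a fifth to a half of the cells within 20 unselected generations, though a reference strain keeps it. Whether anything similar happens with this vector in Mesorhizobium has to be checked isolate by isolate.

To measure f, we need colonies obtained regardless of the plasmid. Grow each isolate alone without antibiotic through two thousandfold expansions, since a millionfold increase is about 20 doublings. Plate nonselectively and patch about 100 colonies onto antibiotic. Then f is the number of resistant patches divided by the number tested.

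The equation concerns f on the root, which need not equal f in broth. For any isolate whose counts fall, repeat the patching with colonies recovered without antibiotic from axenic plants given that isolate alone, at each salinity.

If f is near one in these checks, the last term vanishes and even a steep decline is real. If f is lower, C is a minimum for N. The natural thing to try next is measuring N with a chromosomal marker validated against the parent, or by fingerprinting colonies from nonselective plates.

Nodules provide a cross-check. Unstained or partly stained ones are a warning, and an unstable isolate can nodulate well despite low counts, possibly through shedding its marker on the roots.

We will use the fitted slopes for isolates that keep the plasmid, and refit the others from independent counts before choosing one for salty soil.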